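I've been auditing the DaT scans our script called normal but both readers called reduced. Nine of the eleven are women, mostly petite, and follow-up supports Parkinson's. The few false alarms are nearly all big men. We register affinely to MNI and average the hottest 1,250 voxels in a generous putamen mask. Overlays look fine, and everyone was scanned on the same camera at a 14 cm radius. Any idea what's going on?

My best bet is a head size bias from counting voxels after affine registration. Small brains are enlarged more to fit MNI, but striatal volume grows only as roughly intracranial volume^0.4, so they end up with oversized striata. Your 1,250 voxels (10 mL, if they are 2 mm) then cover only the hottest core and read high, hiding disease. In big heads they take in more of the dim surroundings and read low. The overlays would look fine either way.

1. Test this first by taking DET, the absolute determinant of each affine's 3 × 3 part, mapping native to template millimeters with voxel-size scaling removed. Expect values around 1.4. Plot binding against it in scans read as normal, allowing for age. I'd expect binding to rise with DET within each sex, with your misses and false alarms at opposite ends.
2. Rerun with round(1,250 × DET^0.6) voxels per side, which follows striatal volume after registration, and classify on the lower side. A DET of 1.4 needs about 1,530 voxels, and 1.8 needs about 1,780. Check the direction of the transform, since small heads should get more voxels, and make sure the mask comfortably holds them without taking in caudate. Replot afterward, expecting the trend to weaken rather than vanish, as the exponent is approximate and may undercorrect the putamen.
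3. If a sex difference remains without a size trend, it may be physiological, as healthy women tend to have somewhat higher binding. Age- and sex-adjusted limits address that.
4. If a strong size trend persists, check attenuation correction and the reference region. Chang outlines should fit each head, and the reference mask should stay inside the brain.

Derive a new cutoff after any change, because the old one won't transfer, and the larger counts will lower normal ratios. Evaluate it on the whole archive with cross-validation, since looking only at the known errors hides any new ones you create.

If changing the sampling doesn't help enough, keep the current measure and include the determinant, age and sex in the normal model, which needs a large normal set from your camera. Adding posterior putamen binding and asymmetry also helps, because hottest voxels favor the spared anterior putamen. Meanwhile, let the visual read overrule a normal script result.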